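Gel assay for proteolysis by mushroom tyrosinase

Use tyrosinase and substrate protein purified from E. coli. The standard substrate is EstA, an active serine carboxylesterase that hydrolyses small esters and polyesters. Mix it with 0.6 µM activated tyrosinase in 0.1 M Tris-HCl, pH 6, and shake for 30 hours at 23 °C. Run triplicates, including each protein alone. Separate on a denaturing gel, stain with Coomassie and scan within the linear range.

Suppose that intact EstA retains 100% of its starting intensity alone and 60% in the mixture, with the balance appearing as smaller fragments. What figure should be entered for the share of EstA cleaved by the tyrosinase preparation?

Enter 40%. Intact EstA falls to 60% of its starting intensity in the mixture, none is lost when it is incubated alone, and the missing material is recovered as smaller fragments. That recovery identifies the loss as cleavage, since cross-linking or precipitation would not produce smaller bands. The tyrosinase-only lane shows which bands belong to the enzyme preparation and should be left out of the tally.

EstA has a nucleophilic serine of its own, so could it be cutting itself? Peptide bonds are far less reactive than esters, and carboxylesterases are generally very poor at hydrolysing them. EstA alone also survives 30 hours in the same buffer with no measurable loss. Tyrosinase would have to turn it into an effective protease, and nothing here suggests a way for that to happen, so no correction is needed.

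Calculate the loss for each replicate relative to EstA alone, and report the mean and spread: (100 − 60)/100, or 40% cleaved by the tyrosinase preparation in 30 hours at 23 °C.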